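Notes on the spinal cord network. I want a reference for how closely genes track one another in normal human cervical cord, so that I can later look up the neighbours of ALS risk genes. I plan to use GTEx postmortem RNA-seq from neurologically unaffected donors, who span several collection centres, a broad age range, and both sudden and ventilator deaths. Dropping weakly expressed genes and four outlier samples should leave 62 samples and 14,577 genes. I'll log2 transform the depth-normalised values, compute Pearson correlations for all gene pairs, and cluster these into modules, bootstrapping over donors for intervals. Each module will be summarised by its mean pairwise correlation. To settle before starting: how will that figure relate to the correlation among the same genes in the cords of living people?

The figure will probably overstate the correlation in living cords for many modules, and some modules may have no living counterpart.

These donors differ in RNA degradation, ischaemic time and collection centre, and ventilator and sudden deaths leave different hypoxic and stress responses. Each factor moves hundreds or thousands of genes together. Depth normalisation and log transformation leave that in place, as does dropping four outliers. As a rough illustration, two otherwise independent genes that each owe 30% of their variance to degradation will correlate at 0.3. That is enough to change neighbour lists, and opposing responses can also hide real relationships. Clustering then selects these shared patterns, while bootstrapping reproduces the bias in every resample.

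I'll therefore regress out RNA integrity, ischaemic time, centre, death classification and sequencing quality, along with age and sex, keeping the model compact for 62 samples. I'll then rebuild the modules, check them against those covariates, and trust mainly the ALS gene neighbours that survive adjustment. The result will be labelled as adjusted postmortem co-expression.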